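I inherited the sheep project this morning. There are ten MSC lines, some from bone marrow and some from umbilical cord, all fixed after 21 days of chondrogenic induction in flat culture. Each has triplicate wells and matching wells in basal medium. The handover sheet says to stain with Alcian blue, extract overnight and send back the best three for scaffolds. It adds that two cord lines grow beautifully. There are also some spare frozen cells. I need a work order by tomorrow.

What do the scaffolds need? They need cells that lay matrix down around themselves. A poor line can be just as blue with all the dye inside its cells, and an extract would give me the same number for both. Normalising to cell count won't help. Nor will subtracting basal wells, if the cellular staining appears with induction. So I have to look before anything is dissolved.

1. I'll stain at pH 1, have a colleague code the wells, and take brightfield and phase contrast pairs at 10× and 20× so that I can trace cell borders.

2. I'll label each field unstained, intracellular, extracellular or mixed. This is the decisive call. If the blue stops at the cell border, it earns nothing. If it runs across the gaps, it is matrix. Piled cells look dark either way, so clumps stay unresolved unless I see matrix at their edges.

3. I'll keep only lines with more extracellular stain than their basal wells across replicates.

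4. I'll rank those by the proportion of induced fields with matrix, mixed ones included, minus the basal proportion. Anything within well-to-well scatter is a tie.

5. I'll lay the results out by tissue. A cord line that deposits matrix stays in, but fast growth wins it no points.

6. With the spare cells, I'll measure COL2A1 and SOX9 against a single calibrator for all lines. Fold induction alone could flatter a line that starts near zero.

7. After 28 days in scaffolds, I'll confirm with safranin O and type II collagen protein, and look for type I collagen and mineralisation.

I should say in my reply that the support for this is thin. It can flag false positives, but hasn't been shown to order lines from one tissue. I'll ask for room for one rejected line to see whether the screen holds for our sheep.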